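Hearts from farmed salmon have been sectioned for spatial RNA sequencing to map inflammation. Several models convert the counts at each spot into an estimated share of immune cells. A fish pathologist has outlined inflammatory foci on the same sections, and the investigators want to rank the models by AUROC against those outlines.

A spot gets outlined when it is both infiltrated and noticed. Whole foci can escape notice, so some fraction f of unmarked spots is positive. A perfect model ranks outlined spots above true negatives but ties with overlooked positives, giving

AUROC ≈ (1 − f) + f/2 = 1 − f/2.

A model sharing the pathologist's oversights can therefore win. Separating oversights from false alarms requires a fresh observation. Have another pathologist blindly grade shuffled crops of every model's high-scoring unmarked spots, random spots and outlined spots. Candidates grading above random and like outlined spots indicate omissions.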